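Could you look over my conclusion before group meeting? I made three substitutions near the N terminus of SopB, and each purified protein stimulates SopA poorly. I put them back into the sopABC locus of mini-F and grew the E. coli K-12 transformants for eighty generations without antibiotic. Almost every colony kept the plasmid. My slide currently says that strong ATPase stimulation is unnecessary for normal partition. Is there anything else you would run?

Hold that slide, because making SopB beside its centromere can mask serious impairment. Express each entire sopAB operon from a compatible low-copy plasmid, and track a second plasmid carrying sopC without partition or killing genes. Set expression so wild type stabilizes it completely, with empty vector defining maximum loss. Keep selection only on the expression plasmid. From plasmid-positive fractions n generations apart, calculate L = 1 − (Fₙ/F₀)^(1/n), then divide by wild type's rate. Barely visible differences may become hundreds-fold, although few alleles have been examined. Present both arrangements, since only your original reflects natural stability.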